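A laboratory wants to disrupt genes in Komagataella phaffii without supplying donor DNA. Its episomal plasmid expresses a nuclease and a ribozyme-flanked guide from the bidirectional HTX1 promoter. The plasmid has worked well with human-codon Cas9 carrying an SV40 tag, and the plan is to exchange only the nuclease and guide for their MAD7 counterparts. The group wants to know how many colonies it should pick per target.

The detail to notice is the inherited SV40 nuclear localization signal (NLS), which usually leaves MAD7 nearly ineffective in this yeast.

A mutant colony arises only if the nuclease is made, enters the nucleus and cuts, and the cell survives with a faulty repair. Codons influence production and the NLS governs import, so the edited fraction p depends on both. Excess nuclear enzyme may also harm cells, although that is unproven.

Therefore choose the two together. Fuse the K. phaffii Set7 NLS, in place of SV40, to the C terminus of an exact copy of a human-codon MAD7 gene validated with it. Even with Set7, different human optimizations range from about a fifth of colonies edited to most of them. The evidence is narrow, so measure p by targeting GUT1 and scoring 40–70 random colonies for poor glycerol growth.

Each colony is unedited with probability 1 − p, so n colonies contain a mutant with probability 1 − (1 − p)^n. For 95% confidence, pick n ≥ ln(0.05)/ln(1 − p). That means 74 colonies if p is 0.04, but four if p is 0.6. Recheck p for each new target.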